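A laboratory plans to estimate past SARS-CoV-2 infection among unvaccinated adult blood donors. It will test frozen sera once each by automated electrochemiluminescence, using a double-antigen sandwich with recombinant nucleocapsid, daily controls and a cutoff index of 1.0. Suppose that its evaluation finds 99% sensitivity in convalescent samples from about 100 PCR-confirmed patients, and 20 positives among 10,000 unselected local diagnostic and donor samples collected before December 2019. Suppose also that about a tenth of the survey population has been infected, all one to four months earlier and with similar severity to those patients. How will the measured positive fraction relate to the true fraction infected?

An anti-nucleocapsid antibody must first still be circulating when blood is drawn. Waning could cause an undercount, but at one to four months the response is well established, and a double-antigen sandwich favours the maturing, higher-affinity antibodies that persist. Milder infections can give weaker responses, but severity here matches the evaluation patients. Sensitivity would have to fall to about 90% to lower the estimate by one percentage point, which is unlikely in this window.

The antibody then waits through clotting, separation, freezing and thawing. IgG tolerates these steps well, and should reach the analyser with both arms able to bridge the labelled antigens.

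Antibodies raised against seasonal coronaviruses might also form that bridge. However, the 10,000 local pre-pandemic samples already include such antibodies and other interferents, and only 0.2% reacted. That rate would need to be roughly sixfold higher to add a percentage point.

The measured fraction should therefore closely match the true one. Among 10,000 donors, about 990 of the 1,000 infected and 18 of the 9,000 uninfected will test positive, giving 10.1% against a true 10%. About 98% of positives will be genuine, and correcting for test performance changes the estimate by less than ordinary sampling uncertainty.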